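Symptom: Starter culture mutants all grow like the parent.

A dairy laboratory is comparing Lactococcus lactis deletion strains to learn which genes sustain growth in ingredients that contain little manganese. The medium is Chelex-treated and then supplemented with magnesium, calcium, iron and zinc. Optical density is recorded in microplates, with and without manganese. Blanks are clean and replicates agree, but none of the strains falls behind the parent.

Likely cause: The iron supplement may be concealing defects. Even 1 µM can restore growth to a mutant that handles manganese scarcity poorly. Many enzymes accept either metal, although that explanation is untested. The masking is known for just one gene in another species, so use the procedure below to check your own.

Remedy:

1. Remake the medium with no added manganese, iron or zinc. Chelex-treat RPMI containing 1% casamino acids, then supplement it with only 1 mM MgCl₂ and 100 µM CaCl₂. This is the most important change.
2. Prepare five versions: unsupplemented base, base with 1 µM manganese, base with 1 µM iron, base with 1 µM zinc, and a replete control with all three.
3. Try these on the parent and, if available, a known sensitive mutant. The parent alone cannot expose masking. If it hardly grows, find the smallest supplement that gives measurable growth and verify that the mutant remains impaired.
4. Grow all inocula overnight in the base to limit metal carryover, then dilute 1:100 into each version.
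5. Subtract blanks from readings taken before the plateau. For each medium, compute R = mutant OD / parent OD.
6. Flag strains whose R is below one in the base and moves toward one with manganese. Do not discard a strain because iron helps it too.
7. Confirm the link to manganese independently, because the base is short of several metals. Calprotectin, a metal-binding protein, should produce the defect, whereas a variant that cannot bind manganese should not. Alternatively, see whether the defect worsens without manganese importers, using the importer-deficient parent as the reference.
8. Measure cellular manganese alongside a starvation reporter. Normal content with a stronger signal suggests increased demand rather than poor uptake.
9. Repeat with other carbon sources and with oxidative stress, which can erase or even reverse a phenotype.

Keep the original recipe if your question is specifically which genes matter while iron is abundant.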